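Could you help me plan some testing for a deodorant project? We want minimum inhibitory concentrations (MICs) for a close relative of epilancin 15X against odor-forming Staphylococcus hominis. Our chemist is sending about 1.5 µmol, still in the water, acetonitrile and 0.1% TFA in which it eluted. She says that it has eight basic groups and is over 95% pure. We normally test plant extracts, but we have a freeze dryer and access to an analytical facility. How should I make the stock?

Convert the peptide to its chloride salt before you make any stock. If you simply dry it and add water, its basic groups will still carry trifluoroacetate from the eluent. That can make this family of peptides appear far less active, even though the amount reaching the wells is too small to affect growth by itself. Neither extra drying from water nor allowing for the added weight solves this.

Set aside four to five days for the preparation.

1. Add water until the sample will freeze solid, then freeze-dry it. Save a small portion for step 7.
2. Take up the rest in 12 mL of 2 mM HCl, which turns trifluoroacetate into volatile TFA. One equivalent in mL is µmol of peptide × basic groups ÷ 2, or 6 mL for you, so this supplies about two. Much stronger acid risks damaging the dehydroamino acids.
3. Freeze it in liquid nitrogen and freeze-dry it overnight, until completely dry.
4. Carry out steps 2 and 3 at least three times in total, with fresh acid each time. This is the part you should not shorten.
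5. Now add sterile water and determine the concentration. Your chemist's figure will no longer hold, because handling loses peptide, and the new salt also weighs less.
6. Have the facility verify the intact mass. To show that trifluoroacetate is gone, ask separately for fluorine NMR or ion chromatography.
7. Test replicate twofold series of the treated and saved portions at the same molar concentrations. A final range of 20 to 0.01 µM is suitable if your strain is sensitive.

The support for this comes from epilancin 15X, and the exact size and cause of the effect are unsettled. Step 7 will show whether your relative benefits, provided the gap exceeds a single dilution.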